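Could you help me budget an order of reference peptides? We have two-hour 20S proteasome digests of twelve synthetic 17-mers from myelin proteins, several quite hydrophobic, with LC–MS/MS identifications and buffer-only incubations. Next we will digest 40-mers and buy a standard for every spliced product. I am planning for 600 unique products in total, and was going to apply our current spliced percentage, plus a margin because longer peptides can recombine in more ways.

Budget for a lower percentage. Products containing a substrate's first or last residue are about half spliced, whereas internal ones are nearer 13%. Your 40-mers still have just two ends, so they will mostly add ordinary cleavage products.

1. Clean the current list. Remove products seen in buffer alone, then examine undigested stocks for deletions and other synthesis faults, and discard products with matching junctions. The proteasome can trim these impurities into convincing false splices, particularly with hydrophobic substrates.
2. Sort products into terminal and internal, checking both splice partners and flagging ambiguous cases. Calculate their respective spliced fractions, T and I.
3. Digest a few 40-mers to estimate w, the terminal fraction of all products. Update T and I if they shift.
4. Budget for 600 × [wT + (1 − w)I] standards. Assuming T = 0.5, I = 0.13 and w = 0.1–0.3 gives about 100–145. Evidence at this length is sparse, so let your pilot decide.

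Reserve money for independent resynthesis of the substrates behind your key products. A matching standard confirms a sequence but cannot show that splicing made it.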